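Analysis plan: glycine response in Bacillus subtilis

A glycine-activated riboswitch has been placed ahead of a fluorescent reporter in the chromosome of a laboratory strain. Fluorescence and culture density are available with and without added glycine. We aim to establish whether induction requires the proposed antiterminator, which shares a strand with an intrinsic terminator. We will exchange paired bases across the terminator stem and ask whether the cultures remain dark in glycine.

A hasty analysis would count bright mutants against the antiterminator model. Yet just four loop-end exchanges can impair termination, even with pairing, GC content and the U-tract preserved. That threshold may not generalize, so we will measure ours. We will add exchanges singly from each end of the shared segment and assay every variant, including wild type, with and without the aptamer and upstream antiterminator strand. Only mutants whose isolated terminators match wild type will count. Conclusions will rest on the smallest that remain dark with and without glycine.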